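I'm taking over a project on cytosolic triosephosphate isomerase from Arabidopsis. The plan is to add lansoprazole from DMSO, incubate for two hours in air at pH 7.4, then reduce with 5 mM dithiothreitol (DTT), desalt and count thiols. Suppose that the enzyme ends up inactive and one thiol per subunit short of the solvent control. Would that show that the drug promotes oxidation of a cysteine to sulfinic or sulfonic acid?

This is an argument by elimination: the cleanup removes all bound compound, so whatever remains must be something else. It holds only if I know how the compound is attached. When a reagent is used without the step that normally primes it, its usual product is no longer guaranteed.

I would be assuming that lansoprazole makes its gastric disulfide, although nothing here supplies the acid. If the drug were still on the cysteine, I'd blame oxygen and send the project after oxidants.

Drugs of this family can stay on. With the Giardia enzyme at neutral pH they form reduction-resistant adducts, probably by cysteine attacking benzimidazole carbon 2, and DTT merely freezes the loss of activity, with no thiols regained. I don't know that the plant enzyme does this, but a thiol count can't distinguish it from oxidation.

I'll send DTT-treated protein for tandem mass spectrometry, searching for benzimidazole-only and two-ring adducts calculated for lansoprazole, as well as two or three added oxygens. I'll also repeat the reduction in denaturant, which should bring the thiol back if it's merely in a buried disulfide.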